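Five millimolar is a generous dose of a cysteine-modifying reagent. Yet aim it at the inner face of a cell's serotonin transporter and binding may fall only partway. Open the membrane with enough detergent, and inhibition becomes complete. Too little reagent was getting in.

Now picture infected catheter tubing under a mouse's skin. Tissue blocks the bore, and a good antibiotic can appear to fail, probably because it never meets the bacteria. In each case, what looks like a property of the target may be a failure of delivery.

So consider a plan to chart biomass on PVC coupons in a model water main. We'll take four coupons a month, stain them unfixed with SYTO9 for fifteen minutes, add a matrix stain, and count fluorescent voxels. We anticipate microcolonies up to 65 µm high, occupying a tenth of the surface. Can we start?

Our delivery problem is getting dye to the middle of a microcolony, with the outer layers standing where the membrane and plug stood. Even in so meagre a film, you can get bright crusts around dark centres, probably from poor penetration. Cells may multiply four to ten times over while biovolume tells you nothing has changed.

We need those colonies whole for imaging, so amend the plan by halving each coupon. On one half, view the largest colonies from the side, in XZ and YZ, every month. Sonicate the other for three minutes, scrape, rinse, and measure cells and intracellular ATP. If the centres are dark, let those measurements decide whether the film grew.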